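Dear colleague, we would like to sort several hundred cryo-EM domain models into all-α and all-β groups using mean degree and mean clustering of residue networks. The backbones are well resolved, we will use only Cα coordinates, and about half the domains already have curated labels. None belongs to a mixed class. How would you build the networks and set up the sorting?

Uncertain side chains are the usual worry with cryo-EM, but they never enter your calculation.

The open choice that matters is how close two points must be to count as linked. Too permissive a limit gives different shapes similar connections, while too strict a limit removes nearly everything. Averages may be informative only in between.

For high-resolution crystal structures, the customary 7–8.5 Å leaves your two classes overlapping, probably because sheets then form triangles as helices do. I suspect your models will behave likewise, so borrowing that convention could make useful measures look worthless.

In crystal structures the cutoff is the main culprit: the averages separate the classes near 5.5 Å and lose that separation by 5.0 Å. This is not established for cryo-EM, and coordinate errors could shift or blur so narrow a window. Using your labelled domains, scan 5.0 to 8.5 Å, in 0.1 Å steps below 6 Å, with sequence neighbours kept. Fit a logistic regression at each value and choose on training data. If the behaviour carries over, held-out families should show good accuracy for both classes. Sort the unlabelled domains only once they do.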